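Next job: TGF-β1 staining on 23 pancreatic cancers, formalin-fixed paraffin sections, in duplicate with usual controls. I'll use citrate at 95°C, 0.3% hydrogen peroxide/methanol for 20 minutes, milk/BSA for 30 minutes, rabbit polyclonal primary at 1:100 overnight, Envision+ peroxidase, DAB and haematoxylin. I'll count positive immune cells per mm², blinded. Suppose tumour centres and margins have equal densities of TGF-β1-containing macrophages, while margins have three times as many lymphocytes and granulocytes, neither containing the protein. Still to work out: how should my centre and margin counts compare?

The TGF-β1 of interest begins inside macrophages, which are equally dense at the centre and margin. Formalin fixes it in place, hot citrate exposes its epitopes, and the primary antibody and peroxidase polymer convert it into a local, insoluble DAB deposit. Some antigen will be lost or remain masked, but both regions receive the same treatment. Protein secreted into the matrix or held in tumour cells may also stain, but does not enter a count of morphologically identified immune cells.

DAB could also be deposited without TGF-β1, through granulocyte peroxidase. This would favour the margins: if granulocytes at the centre were as numerous as positive macrophages, staining in a tenth of them would raise the margin-to-centre ratio to about 1.2. However, fixation, paraffin processing, retrieval at 95°C and 20 minutes in peroxide/methanol together should leave very little activity, and survivors would be evident in the no-primary control.

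Alternatively, the antibodies could stick to the extra leukocytes. Fc receptors retain little binding activity after this processing, milk/BSA reduces nonspecific adsorption, and Envision+ avoids endogenous biotin. Enough binding to make many negative cells countable is unlikely, and a matched rabbit IgG control would reveal general stickiness.

Finally, positive cells are divided by tissue area. The additional lymphocytes and granulocytes contribute blue nuclei, but change neither the numerator nor the denominator.

Centre and margin counts should therefore be about equal in positive immune cells per mm², a ratio near 1:1. The percentage of immune cells staining would be lower at the margins, but that is a different measurement.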